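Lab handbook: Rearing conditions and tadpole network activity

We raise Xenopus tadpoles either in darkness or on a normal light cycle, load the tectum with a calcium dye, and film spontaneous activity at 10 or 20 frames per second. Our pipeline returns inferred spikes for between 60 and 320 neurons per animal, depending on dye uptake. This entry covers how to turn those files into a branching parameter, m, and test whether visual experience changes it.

1. Sum the spikes in each frame to get A(t). Find the slope r_k of A(t+k) against A(t), then fit r_k = b·m^k. This is multistep regression. Keep a shared lag range covering several times τ = −Δt/ln(m), with Δt the frame interval, to capture the decay.

2. Fit a line and an offset exponential too, because drift can imitate persistent activity. Discard recordings where the line beats the plain exponential, the offset more than halves the squared residual, or the τ estimates differ by over twice the smaller. Do not discard a clear decay just because mean r_k is not significantly positive.

3. Plot each tadpole's m against neuron count, using many random subsets per size. This matters most. The estimator's protection against subsampling assumes randomly missed spikes, whereas we watch fixed cells and pool their spikes into frames. That combination can depress m, badly below about 100 cells, so poor dye uptake can pass for a rearing effect.

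4. With rearing labels hidden, pick one count on the plateau. Start from 125 or more, but check, since this guide comes from one model and matching itself is untested. Entirely flat curves mean you can skip matching.

5. Leave out tadpoles below that count and list them by group. Cutting everyone to 60 would not equalise the error, which also varies with the true m.

6. Average repeated draws at the chosen count so that no single selection decides an animal's value. Call it a probable lower bound, particularly if its curve still climbs.

7. Convert to one frame interval using m_ref = m^(Δt_ref/Δt), or compare τ, because m is defined per frame.

8. Retest at other counts, including one low enough to readmit excluded animals, to see whether your choice drove the result. Shuffle time and check that r_k falls to about zero, as it should without temporal structure.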